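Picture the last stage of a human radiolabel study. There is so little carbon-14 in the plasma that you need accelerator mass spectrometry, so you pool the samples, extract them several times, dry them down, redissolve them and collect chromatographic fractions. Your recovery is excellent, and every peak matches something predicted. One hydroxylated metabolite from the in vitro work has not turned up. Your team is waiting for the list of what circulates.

Send that list now and you could be wrong twice, leaving out a real metabolite and crediting its share to another. Some hydroxylated metabolites break down to the N-desmethyl compound during lengthy handling. The carbon-14 simply moves between peaks, and recovery cannot see that happen.

So keep some plasma frozen and unpooled, and go back to it. Choose tubes across the profiled period, do a single cold protein precipitation, and leave out the evaporator. Run high-resolution LC-MS straight away, with the old extract alongside. Look for all your candidates, especially 15.995 daltons above parent and 14.016 below, and confirm them by retention and fragmentation. Then compare their signals relative to parent.

Does the missing compound show up only in the fresh sample? Then it circulates, you don't yet know how much, and the N-desmethyl peak may represent both. We have little evidence on how often this happens, so try your own compound in blank plasma under both procedures. Until you have examined fresh plasma, claim only that it was undetected in processed extracts.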